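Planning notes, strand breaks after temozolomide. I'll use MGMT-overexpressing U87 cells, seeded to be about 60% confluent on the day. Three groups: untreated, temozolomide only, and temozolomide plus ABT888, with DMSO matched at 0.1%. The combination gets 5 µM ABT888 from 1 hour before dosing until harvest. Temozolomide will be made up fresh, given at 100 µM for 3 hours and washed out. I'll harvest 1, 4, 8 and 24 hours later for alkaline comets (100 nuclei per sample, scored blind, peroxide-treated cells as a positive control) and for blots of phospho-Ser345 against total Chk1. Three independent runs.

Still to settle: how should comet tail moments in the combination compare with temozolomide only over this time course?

Let's ask what the alkaline comet needs from these cells. It works on ordinary nucleated mammalian cells with little background fragmentation, and it detects breaks plus alkali-labile sites. Subconfluent U87 cells suit it well.

Does MGMT take away our signal? It removes O6-methylguanine, but that is only roughly 5 to 10% of the adducts. Most are N7-methylguanine and N3-methyladenine, which go through base excision repair, generating abasic sites and nicks. PARP helps close those nicks, and 5 µM ABT888 is ample to inhibit it. Alkali will also reveal some lesions that were not yet breaks, giving us tails in both treated groups. That could narrow the contrast, but would hide it only if the comets approached saturation, which is unlikely at this dose.

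Could ABT888 produce the tails itself? We have no inhibitor-only group, and spontaneous breaks will linger somewhat. However, veliparib traps PARP weakly, and a day's exposure in repair-proficient cells should add little beside the methylation load from 100 µM temozolomide. An inhibitor-only sample at 24 hours would help us attribute a small late Chk1 signal, but is unlikely to change the comet ranking.

So we expect higher tail moments in the combination, probably from the 1-hour harvest onward. With temozolomide alone, tails should be greatest early and decline toward baseline by 24 hours. With ABT888 still present, they should stay elevated longer, with the clearest relative separation probably at 4 to 24 hours, reflecting delayed repair of N-methylation damage.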